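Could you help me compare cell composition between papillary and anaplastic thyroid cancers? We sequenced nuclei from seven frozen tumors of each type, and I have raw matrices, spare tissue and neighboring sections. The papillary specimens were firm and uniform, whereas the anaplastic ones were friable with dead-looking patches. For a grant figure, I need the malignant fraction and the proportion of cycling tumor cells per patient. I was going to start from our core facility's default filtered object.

Start from the raw matrices, because the mitochondrial filter could determine both numbers. A default of 5% may barely affect papillary tumors yet strip most nuclei from an anaplastic specimen that was dying before excision. The losses can include many malignant and cycling cells, which would bias your comparison.

1. Measure RNA integrity for every block, aiming for a RIN of 7 or higher. Save those neighboring sections.
2. Subtract ambient RNA and exclude doublets. Begin with floors near 500 UMIs and 300 genes, tuning them to each library.
3. Make the crucial change: calculate mitochondrial UMIs as a percentage of all UMIs, and cut only above about 50%. List each patient's hypothetical losses at 5%, 10% and 20% to see whether they differ by diagnosis.
4. Apply SCTransform with that percentage as a regression variable, and cluster.
5. Give any mitochondria-rich cluster its own label and split it further. It may mix cancer with stromal and immune cells, so use lineage genes and inferred copy number before counting, and score proliferation.
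6. Establish whether death occurred in the patient. Sound RNA and adequate counts weigh against degradation. Cleaved caspase-3 staining and a crisply bordered mitochondrial zone on a spatial transcriptomics slide carry more weight, as extracting nuclei cannot have caused them.
7. Count the supported populations, leaving out low-complexity clusters you cannot identify. Filter strictly wherever the signal follows bad preparation.

View the data unintegrated first, since integration can flatten true patient differences. If patients separate, sequence a two-patient pool beside a library from one of them and assign nuclei by genotype. Grouping by patient rather than library justifies skipping integration, though separate runs need their own check.

The 50% value has been tried in few patients, with little tissue confirmation. Plot both fractions with and without the mitochondria-rich nuclei so reviewers can see how much depends on them.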